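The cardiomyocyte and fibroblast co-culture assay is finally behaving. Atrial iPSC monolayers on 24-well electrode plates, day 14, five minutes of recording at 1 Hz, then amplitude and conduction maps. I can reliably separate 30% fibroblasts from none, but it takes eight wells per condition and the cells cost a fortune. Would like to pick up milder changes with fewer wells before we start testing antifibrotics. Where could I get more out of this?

I'd pace faster. At 1 Hz, conduction has enough reserve to hide mild fibroblast effects that should emerge when sodium channels have less time to recover.

1. Step through 1, 2, 3 and, if captured, 4 Hz for 30 seconds each, analysing only 1:1 capture.
2. Add a premature beat after eight-beat trains, shortening in 20 ms steps to refractoriness. Do this last, as it can trigger reentry.
3. Normalise velocity and amplitude to each well's 1 Hz values to reduce plating variability.

Pilot 0, 10, 20 and 30% fibroblasts with four wells each at 37°C, then size the screen on the best endpoint after confirming it in a second differentiation. If capture fails early, try raising potassium to 7 or 8 mM at slower rates to reduce reserve instead.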